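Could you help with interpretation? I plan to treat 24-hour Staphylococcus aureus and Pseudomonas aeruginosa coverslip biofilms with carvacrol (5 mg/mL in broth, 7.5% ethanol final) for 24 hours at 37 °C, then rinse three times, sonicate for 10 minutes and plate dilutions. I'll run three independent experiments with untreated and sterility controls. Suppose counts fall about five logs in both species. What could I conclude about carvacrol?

The first thing to weigh is the ethanol, since your untreated control differs from the treatment in both solvent and carvacrol. At 7.5% for 24 hours, ethanol can slow or stop growth, particularly of P. aeruginosa, and may cause some death or detachment while the untreated biofilm keeps growing. To explain your result, however, it would have to leave only one cell in 100,000 in both species. This concentration is far below disinfectant strength, established biofilms are tolerant, and S. aureus copes with ethanol especially well. My rough expectation for solvent alone is from no reduction to about one log, perhaps somewhat more for Pseudomonas. Carvacrol at 5 mg/mL is about 33 mM, many times typical inhibitory concentrations for S. aureus and ample to damage membranes even in the less susceptible Pseudomonas. Ethanol may help it disperse and act, but is an implausible main cause.

Carryover could also lower counts if carvacrol retained in the matrix inhibited growth on the plates. Three rinses, followed by dilution into the sonication fluid and onto agar, should leave too little to produce anything like a five-log artefact.

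You could reasonably conclude that carvacrol, at 5 mg/mL in this vehicle, is strongly active against established biofilms of both species, with the treatment reducing recoverable attached bacteria by about 99.999% relative to untreated controls. Most of that effect is very likely due to carvacrol. A 7.5% ethanol control is worth adding to quantify the solvent's share, but I would not expect it to overturn the conclusion. Describe the result as a reduction in viable biofilm counts, since plating after rinsing does not separate killing from detachment or show that the matrix was removed.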